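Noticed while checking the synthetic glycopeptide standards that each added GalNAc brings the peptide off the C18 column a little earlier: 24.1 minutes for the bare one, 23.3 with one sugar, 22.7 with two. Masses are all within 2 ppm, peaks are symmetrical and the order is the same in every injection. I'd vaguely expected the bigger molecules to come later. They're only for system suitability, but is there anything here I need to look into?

No, there's nothing to look into. That is the expected order for glycopeptides on C18, and your standards are behaving well.

Reversed-phase retention depends mainly on hydrophobicity. Longer peptides often elute later because they bring more hydrophobic residues, which is probably where your expectation came from. Each GalNAc adds 203.079 Da, but that mass is rich in hydroxyl groups, so the peptide becomes more polar and elutes at slightly less acetonitrile.

Your shifts of 0.8 and 0.6 minutes are perfectly reasonable. The steps needn't be equal, since each sugar's effect depends on its position and neighbors. With masses within 2 ppm, symmetrical peaks and a consistent order, you can use these injections as your system suitability baseline.

If you haven't set limits yet, these are sensible starting points:

- Keep retention times within about 2% of baseline. The spacing is worth logging too, because it usually holds steadier than the absolute times.
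- Require mass errors within 5 ppm, which you already meet comfortably.
- Aim for peak area variation below about 15 to 20% across replicate injections. Compare each standard with its own history, since equal amounts of different glycoforms needn't give equal signals.

You may also see a small signal at the bare peptide's mass exactly under a glycopeptide peak. That comes from GalNAc falling off in the source, and your separation makes it easy to recognize, because the real bare peptide elutes at 24.1 minutes. The same pattern is a handy check on assignments in real samples, where extra GalNAcs should generally move a given peptide a little earlier.

Go ahead and run your samples with the method as it is.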